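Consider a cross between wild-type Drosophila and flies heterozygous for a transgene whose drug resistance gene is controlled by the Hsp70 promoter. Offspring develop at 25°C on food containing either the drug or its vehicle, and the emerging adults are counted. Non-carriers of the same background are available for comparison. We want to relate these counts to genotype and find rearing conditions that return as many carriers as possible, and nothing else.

Let V be the vehicle yield, half of which should be carriers. If fractions c of carriers and e of non-carriers survive the drug, its yield is D = V(c + e)/2. Ideal selection has c = 1 and e = 0, giving D/V = 0.5.

Dose lowers both fractions, but resistance expression raises only c. When expression is too low, no dose separates the genotypes well, so titration alone cannot succeed. Basal Hsp70 expression can be enough for G418, puromycin and blasticidin yet inadequate for hph. Expression also depends on insertion site, so even blasticidin can need help.

Induction is therefore a second variable. Apply 37°C for 30 minutes, 24 hours after setup and again on days 3, 5 and 7. Run the cross and non-carriers over a dose series with and without this treatment, measuring V separately for each because heat may change it.

The non-carrier vials give e, and hence c = 2D/V − e. Choose the lowest dose with e = 0 and c near 1, and check survivors by PCR. Evidence for hph rests on one cassette at one site, so measure c in your own line.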